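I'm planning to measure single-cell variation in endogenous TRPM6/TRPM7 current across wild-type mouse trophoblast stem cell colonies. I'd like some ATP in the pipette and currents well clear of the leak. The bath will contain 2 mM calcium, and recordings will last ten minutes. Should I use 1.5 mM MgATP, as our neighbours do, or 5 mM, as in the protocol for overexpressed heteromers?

The case for your second option rests on cells that make the protein in bulk. Molecules supplied that freely often respond less selectively than they normally would. In brain organoids, prolonged activation of a cAMP-making enzyme alters cell fate whether it sits in cilia or in the cytosol, possibly because so much messenger overwhelms the compartments.

The distinction at risk for you is between low and high MgATP. Overexpressed heteromers reportedly make none, though the reason is unsettled. If you assume that of your cells, you will overestimate the current about threefold at 5 mM, and could mistake variable leak for variable channel activity.

Choose 1.5 mM. Endogenous TRPM6 weakens the inhibition only about twofold, giving an IC50 of 3.2 mM compared with 1.5 mM without it. The native curve predicts about 80% of the nucleotide-free current at your lower concentration, but only 30% at the higher. Confirm this against interleaved nucleotide-free cells at equal free Mg2+, reading +80 mV at around 400 seconds.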